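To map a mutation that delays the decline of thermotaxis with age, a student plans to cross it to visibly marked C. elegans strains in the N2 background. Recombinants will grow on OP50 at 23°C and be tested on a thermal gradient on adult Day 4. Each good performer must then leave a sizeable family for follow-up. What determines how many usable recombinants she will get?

Each mapping data point comes from a worm that is scored first and bred afterward, when its sperm is nearly spent. Thus, usable recombinants = number picked × fraction leaving enough young. Adding males alone leaves offspring unrealized: although FUdR blocks hatching, a passing exposure increases the progeny from Day 4 matings.

She should apply 25 µM at 48–72 hours after egg preparation, move the worms to drug-free food, and add Day 1 males on Day 4. If untreated controls of her strain give too few offspring and pulsed worms give clearly more, she should map with the pulse.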